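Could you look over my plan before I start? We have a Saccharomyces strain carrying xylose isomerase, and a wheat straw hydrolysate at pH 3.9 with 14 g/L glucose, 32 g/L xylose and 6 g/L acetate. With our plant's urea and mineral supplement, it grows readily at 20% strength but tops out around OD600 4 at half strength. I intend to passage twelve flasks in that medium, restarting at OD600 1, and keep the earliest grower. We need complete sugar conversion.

Change the supplement, the inoculum and the way you pick the winner. Most of your sugar is xylose, which the yeast reaches only after glucose and acetate. Your low plateau may mean it never gets there, and repeating that passage would probably select quick survivors that leave the xylose untouched.

Assay a spent half-strength flask first. If the xylose is gone, you may not need enrichment. Otherwise, proceed as follows.

1. Put eight flasks on 10 g/L yeast extract, so they can grow dense and spend generations on xylose. Give the other four 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, trace elements and vitamins.

2. Start at 20% hydrolysate, with 50 mM potassium hydrogen phthalate to restrain the pH rise from acetate uptake. Supply an extra 20 g/L xylose below 30% strength, then 10 g/L up to 50%.

3. Cut your restart density to OD600 0.1 or lower. At 1, cells can endure the inhibitors through numbers alone.

4. Passage when growth tails off, checking that the xylose has gone. Should a mineral flask keep stalling with xylose left, start a yeast extract branch from it.

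5. Once neither lag nor final density is improving, increase the hydrolysate, aiming eventually for about 90%.

6. Test colonies from all twelve lines in concentrated plant medium, since clean xylose medium can pass strains that fail in hydrolysate. Choose for low residual xylose and high biomass, and consider lag afterwards. Some extract-raised isolates may finish the sugar on urea while others barely grow, so this screen is essential.

7. Check tolerance again if you add a product pathway, and test separately if the plant omits vitamins.

Support for this approach is limited, the split is my judgment, and nitrogen may not be why extract helps. Comparing residual xylose between your two groups will show whether it works in straw.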